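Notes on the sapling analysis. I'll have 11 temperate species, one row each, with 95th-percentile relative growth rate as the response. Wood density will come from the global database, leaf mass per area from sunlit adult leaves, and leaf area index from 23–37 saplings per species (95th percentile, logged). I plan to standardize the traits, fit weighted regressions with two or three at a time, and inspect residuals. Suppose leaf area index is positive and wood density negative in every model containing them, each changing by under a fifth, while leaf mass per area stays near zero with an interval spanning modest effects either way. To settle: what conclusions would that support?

Each coefficient in a multiple regression is estimated from the part of a trait's variation that the other traits in the model do not share. Standardizing makes the slopes comparable, as change in growth per standard deviation of each trait. Three traits give three pairwise models and one full model, with eight and seven residual degrees of freedom respectively.

With only 11 species, could the traits be too closely correlated to separate? If so, little independent variation would remain, and slopes would typically swing in size or sign as a correlated partner entered or left. If leaf area index were merely standing in for wood density, for example, its slope should collapse when wood density is added. These models make exactly that comparison, and both slopes keep their signs and move by under a fifth. Severe collinearity involving leaf mass per area would also tend to give it a very wide interval, whereas its interval covers only modest effects. Correlation among the traits therefore does not change the reading.

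Assuming unremarkable residuals, the results support the following conclusions. Species that attain a higher leaf area index as saplings tend to have higher peak relative growth rates, at a given wood density. Species with denser wood tend to have lower peak rates, at a given leaf area index. The two traits carry largely separate information, which fits with more leaf area intercepting more light and denser wood costing more per unit of stem volume.

Adult leaf mass per area adds no detectable predictive value. Its interval argues against a large effect but leaves room for a modest one in either direction.

I will report these as associations across the 11 species, giving the full model's standardized slopes and intervals, with the pairwise models alongside to show their stability.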